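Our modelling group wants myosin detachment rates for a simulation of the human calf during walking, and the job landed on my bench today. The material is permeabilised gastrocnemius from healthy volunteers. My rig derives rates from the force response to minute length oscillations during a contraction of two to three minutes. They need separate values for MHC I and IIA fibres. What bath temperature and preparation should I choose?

The model needs 37°C. Cooling to spare the fast fibres would give me the wrong rates, and their reputed heat fragility appears to depend on protocol. Both types can last about three minutes fully activated if I combine glutaraldehyde-fixed ends, a first maximal activation at 15°C, and oscillations of only 0.05% of length. I will relax them before warming and expect to discard roughly one in twenty. That expectation rests on limited experience with thigh muscle, so I will count how many of my first calf fibres lose over 10% of their tension. If exclusions clearly exceed 12%, I will inspect my fixation first.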